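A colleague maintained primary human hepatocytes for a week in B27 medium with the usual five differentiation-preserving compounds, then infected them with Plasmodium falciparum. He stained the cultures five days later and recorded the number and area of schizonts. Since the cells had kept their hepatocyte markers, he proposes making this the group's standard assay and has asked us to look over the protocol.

Schizont counts and areas arise from parasites establishing themselves and growing inside cells, and hepatocyte markers measure neither process. His cocktail probably supports both less well than B27 medium alone, even though three of its ingredients help individually. He should test those separately in serum-free B27 medium: 0.5 µM IWP2 for size, 10 µM SB431542 for counts, and 5 µM DAPT for both. Evidence on the penalty is thin, so he should run the cocktail alongside, matching donor and sporozoite batch. A mixture should become standard only if it beats the base and its best ingredient.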